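A hasty reader might conclude that a gene has no effect on B cell competition because deleting it changes nothing in immunized mice. But if the immunizing protein is densely coated with a small chemical group, cells recognizing that group already dominate almost completely. Sparser coating leaves room for a shift.

Detergent tests of membrane proteins can mislead similarly. In the cold, even a protein weakly associated with lipid rafts resists extraction, so mutant and normal cells look alike. Near 20°C, the weaker association can give way. Both tests are so easily satisfied that substantial differences produce the same answer.

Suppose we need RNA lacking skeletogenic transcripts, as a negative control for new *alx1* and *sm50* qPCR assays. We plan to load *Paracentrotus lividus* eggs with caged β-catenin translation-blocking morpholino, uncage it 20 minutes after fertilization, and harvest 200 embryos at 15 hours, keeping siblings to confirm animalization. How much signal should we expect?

This treatment also leaves an easy requirement satisfied. Fertilization sets off a burst of β-catenin translation, and protein made before uncaging is spared. Like the weak association that survives cold detergent, that limited supply gives a nearly full reading. We might then blame sound primers for the signal in our supposed negative. Here the adjustment needed is one of timing.

Expect both transcripts within about twofold of controls. Skeletogenic genes require β-catenin, but in this urchin roughly 20 minutes of its production activates them, even in embryos that become animalized. To obtain the negative sample, inject plain morpholino into unfertilized eggs, or uncage before adding sperm. Verify the loss with an established in situ probe, since appearance cannot distinguish early from late blocks.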